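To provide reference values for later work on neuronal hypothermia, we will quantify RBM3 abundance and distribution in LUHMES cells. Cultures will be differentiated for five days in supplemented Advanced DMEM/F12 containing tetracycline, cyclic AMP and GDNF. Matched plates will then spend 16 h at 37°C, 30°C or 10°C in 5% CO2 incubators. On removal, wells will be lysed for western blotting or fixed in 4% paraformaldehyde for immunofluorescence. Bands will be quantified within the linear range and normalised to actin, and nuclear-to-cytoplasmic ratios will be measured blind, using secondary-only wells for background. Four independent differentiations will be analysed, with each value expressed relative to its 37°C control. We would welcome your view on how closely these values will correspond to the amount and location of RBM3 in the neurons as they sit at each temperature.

The values should correspond closely to the relative amount and distribution of RBM3 in the neurons at each temperature.

The main reason is that cells are lysed or fixed on removal. Appreciable changes in RBM3 abundance take hours, so a few minutes of handling will contribute little. Localisation can shift faster, but direct fixation leaves little opportunity for that either.

One might ask whether 16 h of cooling leaves dying cells whose leaky nuclei and degraded proteins distort the measurements. This would require a substantial fraction of the attached cells to be failing at harvest. That is unlikely at 30°C, which cultured neurons tolerate well. At 10°C, neurites may lose microtubules, but the apoptotic machinery is greatly slowed, and much cold injury develops during rewarming, which this design omits. Any cells that detach are also largely discarded with the medium. Cell death is therefore unlikely to drive the result.

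The quantification is sound. Cold may alter actin polymerisation, but total actin on a denaturing blot should change little over this period. Linear-range measurement, background subtraction, blinding and four independent differentiations support reliable comparisons with the matched controls.

I would expect RBM3 to be predominantly nuclear and more abundant at 30°C, with little or no induction at 10°C, where transcription and translation are strongly suppressed. The resulting fold changes and nuclear-to-cytoplasmic ratios will be suitable reference values for 16 h at each temperature.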